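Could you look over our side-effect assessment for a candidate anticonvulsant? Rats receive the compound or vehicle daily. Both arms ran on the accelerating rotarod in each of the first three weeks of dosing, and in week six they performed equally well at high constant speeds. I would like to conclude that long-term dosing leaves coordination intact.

Each latency arises from a rat's coordination plus whatever it has learned on the rod. Yours practised while dosed, so the treated arm may have learned to offset an impairment, even at high speeds and with identical schedules.

Dose a fresh cohort, including vehicle controls, and make week six their first rod exposure. Alternatively, test your current rats on rapid reversals and constant speeds in the same week. The concern rests on limited work in mutant mice, so assume neither outcome. Until then, report "no difference detected in rotarod-experienced rats; compensation not excluded".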